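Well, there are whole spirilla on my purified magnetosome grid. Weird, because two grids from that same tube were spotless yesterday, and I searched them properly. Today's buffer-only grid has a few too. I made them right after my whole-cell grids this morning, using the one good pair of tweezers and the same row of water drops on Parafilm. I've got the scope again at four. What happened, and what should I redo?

You almost certainly carried cells over from the whole-cell grids, through the shared water drops or the tweezers. Cells on the buffer-only grid, together with yesterday's clean grids, point to today's grid preparation, so there's no reason to repurify.

Before four, clean the tweezers with detergent, water and then ethanol, wiping between the tips, and let them dry. Wiping matters because ethanol alone can leave dead cells that look just the same in the microscope. Use new Parafilm, fresh water, buffer and stain aliquots, and separate drops and blotting paper for every grid. Make a buffer blank first, then two magnetosome grids, and put them in unused grid box slots.

At the scope, look at the blank first and search as many squares as you did yesterday. If everything is clean, carry on and discard this morning's magnetosome grid. If the blank still has cells, a reagent or the tweezers remains contaminated. If only the magnetosome grids have them, cells may have entered the tube this morning, so check an untouched aliquot if you have one.

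From now on, make the whole-cell grids last.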